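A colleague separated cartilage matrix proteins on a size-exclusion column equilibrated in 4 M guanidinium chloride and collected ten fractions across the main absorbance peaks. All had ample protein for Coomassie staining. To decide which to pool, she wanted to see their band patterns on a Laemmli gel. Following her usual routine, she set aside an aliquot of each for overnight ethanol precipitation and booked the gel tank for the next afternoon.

Her plan is workable, but it spends a night making pellets that may redissolve unevenly. Although guanidinium throws dodecyl sulfate out of solution, fractions at about 3 M can give readable lanes directly.

She should add 10 µL of water to 30 µL of each fraction, giving every lane the same salt concentration. She can then add 10 µL of 5× Laemmli buffer, boil, and load immediately.

The important handling comes during electrophoresis. She should hold the gel at 80 V until solid has collected in the wells and the blue front has moved into the stacker. Only then should she disconnect the power, rinse out the wells, and renew the gel compartment's running buffer before completing the run. Enough protein probably enters ahead of the rinse, which clears away the blockage and surplus salt.

Support for this approach is limited, so known proteins run with and without guanidinium, several lanes apart, are a useful check for losses or shifts. If distortion survives rechecking the salt and loading less, her ethanol step becomes worthwhile.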